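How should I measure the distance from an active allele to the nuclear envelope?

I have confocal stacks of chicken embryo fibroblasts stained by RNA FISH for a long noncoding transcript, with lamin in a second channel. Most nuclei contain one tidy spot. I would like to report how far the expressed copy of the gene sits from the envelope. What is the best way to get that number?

Most people would segment the spot and measure to the lamin surface. That gives the position of the RNA, which can collect in one tidy focus micrometres from its gene. You first need to see RNA and locus in the same nucleus.

Hybridize a biotinylated probe to undenatured, 3D-preserved cells, including an RNase control, and develop with tyramide so the signal survives denaturation. Permeabilize again briefly, denature, and hybridize a DNA probe for the locus in another colour.

In nuclei showing both alleles, measure from the RNA centre to the nearest allele centre in micrometres: d = √(Δx² + Δy² + Δz²). Choose a cutoff from your resolution, such as about 1 µm for three z-steps of 0.28 µm, ideally checking it with a transcript known to stay at its gene. Report the distances and the fraction within the cutoff.

If spots consistently adjoin a locus, measure from that DNA signal to the lamin. If many are distant, this RNA cannot identify the active copy. Your current stacks support only an RNA-to-envelope distance, with allele position undetermined.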